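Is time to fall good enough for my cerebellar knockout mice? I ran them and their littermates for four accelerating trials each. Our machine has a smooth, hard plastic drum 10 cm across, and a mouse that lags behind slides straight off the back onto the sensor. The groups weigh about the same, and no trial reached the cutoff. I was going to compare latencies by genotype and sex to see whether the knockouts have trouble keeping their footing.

Yes, go ahead. Fall latency becomes ambiguous when mice can grip the rod and ride around with it, because a difference in hanging on can then pass for a difference in coordination. In that case you would also time the first ride and count the turns. Your mice slide off a wide, smooth drum as soon as they lag, so the sensor already tells you how long they kept pace. Compare latencies by genotype and sex with trial as a repeated measure. Shorter times in the knockouts would be consistent with impaired coordination.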